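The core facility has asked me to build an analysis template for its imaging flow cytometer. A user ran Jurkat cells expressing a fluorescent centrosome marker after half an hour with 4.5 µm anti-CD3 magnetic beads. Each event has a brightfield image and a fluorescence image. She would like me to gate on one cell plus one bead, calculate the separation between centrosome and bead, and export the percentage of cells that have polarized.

My gate would also admit cells that have eaten their bead, which Jurkat cells can do efficiently. That can shorten the separation without a synapse, and collecting more events cannot remove the bias.

I cannot guess how often it happens here. I will request fresh samples, stained after fixation and without permeabilization for the beads' coating antibody, and count unlabeled beads as internal. If uptake is rare, I will gate on surface contacts. Otherwise, she needs flat stimulatory glass and confocal stacks, scoring centrosomes centered at the surface. Today's export gets labeled "proximity."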